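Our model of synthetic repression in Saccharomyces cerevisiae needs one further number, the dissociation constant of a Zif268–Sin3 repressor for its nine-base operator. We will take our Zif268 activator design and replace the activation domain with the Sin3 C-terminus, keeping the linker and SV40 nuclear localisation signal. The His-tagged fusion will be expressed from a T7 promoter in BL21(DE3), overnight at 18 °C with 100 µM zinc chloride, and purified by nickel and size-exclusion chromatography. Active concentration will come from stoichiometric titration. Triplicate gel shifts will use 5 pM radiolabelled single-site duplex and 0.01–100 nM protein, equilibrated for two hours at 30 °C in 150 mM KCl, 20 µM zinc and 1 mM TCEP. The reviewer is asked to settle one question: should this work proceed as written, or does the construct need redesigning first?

The main question is whether a design built around an activation domain still works when that domain is replaced by part of a large scaffold protein. Sin3 normally operates within a deacetylase complex, so a fragment made in bacteria will lack its partners, and its ability to repress cannot be assumed from the activator's success. The requested number, however, is operator affinity. That resides in the three zinc fingers, which fold and bind independently and tolerate many fusion partners. The fingers and linker are unchanged, Sin3 has no sequence-specific DNA binding of its own, and any steric effect of the fragment will be captured by measuring the actual fusion.

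Poor solubility is possible, but nothing stated predicts it. Expression at 18 °C with zinc is a sensible choice, size exclusion will expose and remove aggregates, and stoichiometric titration corrects for protein that cannot bind. Missing yeast modifications are unlikely to matter much to the fingers. The basic localisation signal could add some nonspecific DNA affinity, but 150 mM KCl limits this, and the signal belongs to the repressor being modelled. None of these points justifies a new construct.

The assay conditions also suit the protein. Zinc and TCEP keep the fingers metallated and reduced, and 30 °C matches yeast growth. Zif268 typically binds in the subnanomolar to low nanomolar range, which the titration brackets and which lies well above the 5 pM probe, so ligand depletion should be small near the midpoint. Slow equilibration is the other hazard with tight binders, but even an assumed dissociation half-life of 20 minutes would allow six half-lives in two hours, and association only hastens the approach. A single-site duplex avoids cooperativity between operators. Chromatin and competing genomic DNA will affect occupancy in cells, but those are matters for the model and would not be cured by redesign.

The work should proceed as written. Confidence is high that the design is suitable for measuring this dissociation constant, with only the ordinary uncertainty over the yield of a new fusion protein.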